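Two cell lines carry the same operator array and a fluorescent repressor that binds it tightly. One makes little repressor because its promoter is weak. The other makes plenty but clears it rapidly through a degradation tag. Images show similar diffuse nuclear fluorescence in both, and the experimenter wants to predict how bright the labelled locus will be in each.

Let θ be the occupied fraction and C the free concentration. Sites fill at konC(1 − θ). They empty through dissociation and through destruction of bound repressor, at (koff + kdeg)θ. Equating these rates gives

θ = C/(C + Kd,app), with Kd,app = (koff + kdeg)/kon.

Matching background therefore matches only C. When degradation outpaces dissociation, unsaturated spots can be many times dimmer in the tagged line. Choose stable repressor with the weak promoter. The tag might also impair binding directly, so measure the difference by comparing spots at equal background.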